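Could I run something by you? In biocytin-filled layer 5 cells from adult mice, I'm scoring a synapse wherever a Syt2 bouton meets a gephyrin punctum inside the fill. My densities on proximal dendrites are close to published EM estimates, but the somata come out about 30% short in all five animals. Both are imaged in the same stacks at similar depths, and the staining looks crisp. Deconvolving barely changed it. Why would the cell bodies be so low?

My best bet is the gephyrin requirement. PV synapses lack detectable gephyrin more often on somata than on dendrites, so your rule can reject real somatic synapses however crisp the images are. That could explain much of your gap, though the fraction varies and needs checking in your tissue. I'd consider these in order:

1. You're rejecting synapses with little or no gephyrin. In your existing stacks, count all Syt2 boutons touching the fill and compare the unpaired fraction on somata and dendrites. Some may synapse on neighbors, so stain spare tissue for GABA-A receptor α1 and look for puncta on the cell's surface within about 0.15 µm of the bouton, edge to edge. Shift the receptor channel to estimate chance pairings.

2. CCK basket terminals are going uncounted. Syt2 marks PV terminals, whereas EM counts all symmetric synapses, and CCK terminals favor the perisomatic region. Count somatic surface gephyrin puncta without a Syt2 partner. If they make up the shortfall, confirm with VGAT and CB1 on spare tissue.

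3. The bright somatic fill is distorting your surface. An oversized mask inflates the area, and a 10% error in diameter lowers density by about 17%. Segment the soma separately, and check how the EM study handled shrinkage.

4. You're losing contacts at the top and bottom of the soma, or merging neighbors. Deconvolution wouldn't fully fix either. Compare an equatorial band with the poles, use the band if it's denser, and count postsynaptic puncta individually, since one bouton can make two synapses.

If α1 closes the gap, score Syt2 with α1 and report total contacts too, since α1 may also miss some. If CCK terminals close it, report your counts as putative PV synapses, or use VGAT for total inhibition. If none of these does, check that the EM estimate comes from the same area and layer 5 cell type.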